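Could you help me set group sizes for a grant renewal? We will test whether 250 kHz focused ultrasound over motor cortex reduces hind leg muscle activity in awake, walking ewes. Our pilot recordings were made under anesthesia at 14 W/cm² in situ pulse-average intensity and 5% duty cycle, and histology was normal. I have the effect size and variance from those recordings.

Most people would put those pilot numbers into a power calculation. However, most awake sheep may shake their heads or startle at that intensity, despite normal histology, so you would be planning around an unusable dose. First sonicate each awake ewe for about ten seconds, lowering the intensity and retesting until she stays undisturbed. Expect roughly 5 W/cm², a third of your setting. Suppression can remain detectable there, though only by several percent. Evidence is limited, so estimate the effect and variance at your own tolerated doses, then calculate group sizes.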